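What else changes when you take something away? Botanists dose Arabidopsis buds repeatedly with iodide to remove hydrogen peroxide, but the petals' signal for another oxidant, superoxide, goes up. Nobody knows why, and either change might explain misshapen cells.

Cell biologists gauge cellular recycling by blocking disposal and counting the fluorescent specks that accumulate. Prolonged treatment can shift counts even in cells unable to recycle this way, possibly by upsetting other processes. Both interventions do more than their labels promise.

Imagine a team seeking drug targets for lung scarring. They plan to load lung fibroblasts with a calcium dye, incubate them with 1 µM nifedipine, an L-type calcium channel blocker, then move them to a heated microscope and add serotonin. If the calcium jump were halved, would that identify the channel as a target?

The inference rests on a single drug, whose unintended effects would be charged to its intended target. Here the unwatched change, like the superoxide or stray specks, would be calcium rising beforehand. That could shrink the jump and send the team after an irrelevant channel.

On limited evidence, this dose of nifedipine can raise lung fibroblast calcium by itself, so halving would settle little. The team should first see whether 50 mM potassium, replacing sodium, opens any voltage-sensitive calcium channels. They should then film two drug-free minutes and the full five-to-ten-minute wash-in, with solvent controls. Serotonin results become interpretable only if potassium admits calcium and nifedipine alone leaves it level.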